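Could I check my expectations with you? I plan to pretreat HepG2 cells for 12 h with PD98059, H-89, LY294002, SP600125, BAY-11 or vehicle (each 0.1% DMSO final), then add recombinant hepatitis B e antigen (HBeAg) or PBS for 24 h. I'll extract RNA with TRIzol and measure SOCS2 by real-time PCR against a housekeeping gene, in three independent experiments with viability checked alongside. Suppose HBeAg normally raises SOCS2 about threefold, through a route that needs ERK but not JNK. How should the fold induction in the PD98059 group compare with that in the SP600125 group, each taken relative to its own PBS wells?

I'll start with what each inhibitor does. PD98059 prevents MEK from being activated and so keeps ERK off, which should interrupt the route to SOCS2. SP600125 inhibits JNK, which this route doesn't need.

Could the DMSO itself mimic or mask an effect? It can change gene expression in liver cells, but mainly at around 1% and above, and HepG2 cells generally tolerate 0.1% well. It is also at the same concentration in every group, including each group's PBS wells. To erase the contrast, it would have to remove most of the threefold response, which is unlikely at this dose and would be obvious in the vehicle group.

I also wonder whether the inhibitors might shift basal SOCS2 over 36 hours, particularly SP600125, which is not very selective. Dividing by each inhibitor's own PBS wells takes care of a proportional shift. An off-target effect would have to block the induction itself nearly as well as MEK inhibition does, and I have no particular reason to expect that at an ordinary working dose with good viability.

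Finally, ERK blockade needs to last through the HBeAg exposure. PD98059 is reversible, so washing it out would matter, but you describe adding HBeAg to the pretreated wells. With the drug still present, some recovery of ERK activity might leave a little induction, but it is unlikely to restore the whole response.

I therefore expect clearly lower fold induction with PD98059 than with SP600125. Relative to its own PBS wells, the PD98059 group should fall towards onefold, perhaps roughly 1 to 1.5 if inhibition is incomplete, while the SP600125 group should stay near threefold, much like the vehicle group.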